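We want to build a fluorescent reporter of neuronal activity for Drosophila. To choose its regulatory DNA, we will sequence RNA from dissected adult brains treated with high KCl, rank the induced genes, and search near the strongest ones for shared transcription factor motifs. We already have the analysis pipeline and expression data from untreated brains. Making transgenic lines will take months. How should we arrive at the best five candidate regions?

Most people would harvest at one hour and clone regions from the top hits. To see why that fails, write each gene's measured log fold change approximately as A(t) + S(t), the contributions of activity and stress at harvest time t.

The ranking reflects activity only when A outweighs S. With optogenetic or thermogenetic firing, A is large by 60 minutes. With KCl it grows more slowly, leaving hr38 up only two- to threefold while stress genes fill the list. A motif search could then lead you to build a heat-shock reporter. Subtracting a control removes shared stress but cannot enlarge A, so you must wait longer.

1. Incubate for 90 continuous minutes in 85–90 mM KCl, substituted for equimolar NaCl, and lyse immediately.
2. Rank genes against time-matched saline, using fresh brains to flag incubation effects.
3. Check that hr38 is clearly induced and heat-shock genes no longer dominate. Evidence on timing is sparse, so also sample 60 and 120 minutes if possible.
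4. Confirm candidates with a second stimulus before cloning, since many hits depend on the stimulus.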